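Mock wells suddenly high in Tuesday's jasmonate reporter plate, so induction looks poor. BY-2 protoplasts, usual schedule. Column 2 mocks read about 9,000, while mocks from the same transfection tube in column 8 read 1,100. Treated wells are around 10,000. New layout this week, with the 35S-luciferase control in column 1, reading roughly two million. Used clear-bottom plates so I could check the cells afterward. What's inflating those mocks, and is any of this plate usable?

Your mocks are almost certainly picking up light from the 35S control next door. The extra 7,900 counts are only 0.4% of two million, which can easily travel through a clear plate bottom. Since the same transfection reads 1,100 in column 8, your real induction is probably about ninefold.

If you still have the plate, remove the contents of column 1, rinse those wells and reread, adding fresh substrate if needed. Column 2 should drop to match column 8. If it stays high, suspect carryover of 35S cells or lysate during pipetting. If the plate is gone, read one bright control well surrounded by medium in the same plate type to measure the leak.

Much of Tuesday's plate should be usable. Exclude column 2, check columns 3 and 4 for a gradient, and compare distant treated wells with the column 8 mocks. Any treated well beside the control is also suspect, because leakage could explain most of its 10,000 counts. I wouldn't rescue those wells by subtraction, since the correction is seven times your true mock signal.

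For the next run:

1. Use solid white plates, and put a spare aliquot in a clear plate for microscopy. If you need clear bottoms, choose opaque walls and read from the top. White backing tape boosts signal, but may not stop light spreading through the base.
2. Dilute the 35S cells about 100-fold with untransfected protoplasts, bringing them near your treated signal.
3. Put that control in a far corner with two empty columns beside it, and load it last with fresh tips.
4. Include blanks both near the control and far from it, so any leakage is obvious.
5. Check the reader's plate definition and read height, since a gap above the wells admits stray light.

If you have about three unaffected wells per condition, keep the result, note the exclusions and confirm it in your next routine replicate.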